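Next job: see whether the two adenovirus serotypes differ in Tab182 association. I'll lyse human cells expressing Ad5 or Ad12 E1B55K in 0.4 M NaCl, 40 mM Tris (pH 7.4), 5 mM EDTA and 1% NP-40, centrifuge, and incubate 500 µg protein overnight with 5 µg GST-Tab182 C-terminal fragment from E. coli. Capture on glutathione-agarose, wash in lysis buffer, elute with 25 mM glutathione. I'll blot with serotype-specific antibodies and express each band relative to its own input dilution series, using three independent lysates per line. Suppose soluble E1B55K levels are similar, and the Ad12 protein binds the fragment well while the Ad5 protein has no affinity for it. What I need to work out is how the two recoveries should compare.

A false Ad5 signal could arise if E1B55K stuck to GST, agarose or the fusion protein nonspecifically. To erase the difference, that background would have to approach the recovery of a good specific binder. Lysis and washing in 0.4 M NaCl and 1% NP-40 suppress weak adsorption, centrifugation removes existing aggregates, and glutathione elution tends to leave material stuck to the matrix or precipitated overnight behind. Background should therefore be small, and a GST-only lane for each lysate would measure it.

The buffer could also act on the proteins themselves. High salt weakens electrostatic contacts, EDTA can remove structural zinc, and overnight incubation allows some proteolysis. These effects would have to destroy nearly all Ad12 binding to change the outcome. They might lower the yield, but these are ordinary conditions for recovering E1B55K complexes, and nothing given suggests that a good interaction would be lost. Neither EDTA nor NP-40 prevents GST capture, and glutathione from the diluted lysate is too scarce to compete much with the beads. The 25 mM glutathione eluent is acidic unless adjusted to about pH 8, but any shortfall in bait elution would affect both samples alike.

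Finally, the two antibodies may differ greatly in sensitivity, which would make raw band intensities misleading. Reading each eluate against its own input dilution series cancels that factor, provided the bands fall within the calibrated range. Similar soluble levels also mean that the bait meets comparable amounts of each protein.

The Ad12 protein should therefore show clearly higher recovery as a fraction of input in all three lysates, while Ad5 should be undetectable or near the GST-only background. If no Ad5 band appears, the difference is best reported as a lower bound set by its detection limit. That result would support serotype-selective association with the Tab182 C-terminal fragment.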